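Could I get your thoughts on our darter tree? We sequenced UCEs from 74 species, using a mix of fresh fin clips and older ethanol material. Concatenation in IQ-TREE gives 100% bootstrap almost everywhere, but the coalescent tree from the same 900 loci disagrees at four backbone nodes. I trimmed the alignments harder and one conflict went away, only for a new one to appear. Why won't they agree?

Most likely those four nodes are short branches where your loci carry little or conflicting signal. Incomplete lineage sorting can mislead concatenation even at 100% bootstrap, while poorly resolved UCE gene trees can mislead the coalescent analysis. Conflicts that move with trimming suggest weak signal, and harder trimming removes the informative flanks, so I'd return to moderate settings.

First, calculate gene and site concordance factors in IQ-TREE and get ASTRAL's three quartet frequencies at each node. Values near one third each suggest an effectively unresolved radiation. One leading topology with two equal alternatives fits lineage sorting and favors the coalescent result. To reduce gene tree noise, collapse branches below about 10% standard bootstrap or use weighted ASTRAL.

The next suspect is the older ethanol material, because short contigs get misplaced in gene trees. Check whether those samples sit near the conflicts, remove sequences covering less than half their alignment, screen with TreeShrink, and rerun both analyses with and without the worst samples.

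Introgression is also well known in darters. If one minority topology clearly outnumbers the other, test it with D statistics in Dsuite, then try SNaQ on a small set of representatives.

If the disagreement survives all that, present the coalescent tree with those nodes marked as uncertain and the concatenated tree alongside it.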